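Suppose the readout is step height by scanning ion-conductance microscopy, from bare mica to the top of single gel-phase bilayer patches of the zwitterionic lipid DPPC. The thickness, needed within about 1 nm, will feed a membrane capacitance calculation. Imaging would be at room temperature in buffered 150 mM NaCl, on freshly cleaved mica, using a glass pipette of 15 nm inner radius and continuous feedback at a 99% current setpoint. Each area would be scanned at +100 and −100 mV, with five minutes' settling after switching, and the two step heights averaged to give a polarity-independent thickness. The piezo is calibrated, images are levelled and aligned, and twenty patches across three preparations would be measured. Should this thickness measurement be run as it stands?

The calibrated piezo, levelling and twenty patches across three preparations deal adequately with scale, tilt and random scatter. DPPC is well below its melting transition at room temperature, so mixed phases are not a concern, and a 99% setpoint should keep the pipette clear enough to avoid compressing it.

The step equals the true height, however, only if the pipette hovers at the same distance above both surfaces. Freshly cleaved mica is strongly negative, whereas DPPC is nearly neutral. Counterions over mica provide extra conduction and alter the ion concentrations at the tip, so the same current can correspond to different gaps on the two sides of the edge.

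Screening might seem to dispose of this, since the Debye length in 150 mM NaCl is about 0.8 nm and the gap should be of the order of the 15 nm pipette radius. Yet the current flows sideways through that gap, including the counterion layer. An effective charge of a few tens of millicoulombs per square metre holds as many ions as roughly a nanometre of bulk solution. The approach curve is also shallow at 99%, so a current change of just 0.1% is a tenth of the feedback signal and could move the tip by a nanometre or more. The possible error is therefore as large as the whole tolerance.

Averaging the two polarities is meant to address this, but it cancels only the part of the error that reverses equally with voltage. Surface conduction adds current at either polarity. A charged glass tip this small also rectifies, with ions enriched at one bias and depleted at the other, so the two offsets need not be equal and opposite. Settling makes each offset stable, and replication makes it precise, but neither removes it. The residual could be small, yet nothing in the design would show that, and on a bilayer about 5 nm thick it could shift the capacitance by 20% or more.

I would not run the measurement as it stands. The thickness should instead come from low-force atomic force microscopy in the same buffer, with the hydrated headgroups and underlying water allowed for when converting step height to dielectric thickness.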